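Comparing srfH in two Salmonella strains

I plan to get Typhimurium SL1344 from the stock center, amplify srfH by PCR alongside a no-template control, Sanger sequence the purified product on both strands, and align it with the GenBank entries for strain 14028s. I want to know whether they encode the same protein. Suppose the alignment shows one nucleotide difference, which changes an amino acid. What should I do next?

Let's ask how we could get one mismatch if the two genes were really identical. The polymerase could have made an error, but we are sequencing the whole PCR product rather than a clone. With many thousands of starting genomes, any particular error is confined to a tiny fraction of the molecules. To change a base call, it would have to occupy roughly half of them or more, which is not realistic from a colony or an ordinary DNA preparation.

The sequencer could have miscalled the base. That mostly happens near the ends of reads or in poor traces, and a clean single peak on both strands effectively disposes of it. Since srfH, also called sseI, is about 1 kb long, we should check that both reads really cover this position.

That leaves the reference. An individual GenBank entry can contain a mistake, but finished bacterial genomes have very roughly one error per hundred thousand bases or fewer, giving about a one percent chance or less across this gene. Meanwhile, these are separate isolates and the gene lies on a prophage, so one real substitution is unsurprising. Agreement among independently determined 14028s sequences would make a database error remote.

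So our next step is a short check at the computer. We inspect both traces at the site, confirm the reading frame and that the 14028s entries agree, and compare our sequence with the public SL1344 genome, which should carry the same base. We only need a fresh PCR, with 14028s DNA alongside, if something disagrees. Otherwise, we report that the strains encode SrfH proteins differing at one residue, giving the nucleotide change, amino acid change and accession numbers. Whether that substitution affects function is a separate question that the sequence alone cannot settle.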